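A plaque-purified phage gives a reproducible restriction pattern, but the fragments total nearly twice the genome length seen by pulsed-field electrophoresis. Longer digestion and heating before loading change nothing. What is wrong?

Most likely the preparation contains two different phage genomes of similar length. They would run as one band on the pulsed-field gel, but each would contribute its own restriction fragments. Plaque purification doesn't exclude this, because the propagating host can release an induced prophage into every lysate. A second phage can also persist through repeated picking, possibly because particles clump or one depends on the other. Caesium chloride banding and microscopy can miss it too, if the particles share a density and shape.

The next possibility is that some sites are protected by methylation or another modification in only a fraction of the molecules. That gives a stable partial digest, however long you incubate, so you count the same DNA in both large and small fragments. Less likely is an invertible segment, which adds alternative junction fragments but rarely doubles the total. Your heating test argues against annealed cohesive ends, and terminal repeats are already included in the pulsed-field length.

The quickest check is band intensity on the gel you already have. In a complete digest of one genome, brightness falls steadily with fragment size. Two interleaved series, one bright and one faint, suggest a mixture, although an equal mixture would hide this. Faint bands whose sizes equal the sums of smaller ones suggest protected sites. Then try two or three unrelated enzymes, including one insensitive to common methylation, with lambda DNA as a control. A mixture should give nearly double with every enzyme that cuts both genomes well, whereas protection usually depends on the enzyme. If so, simply use one that cuts completely.

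Unless that resolves it, sequence DNA from nuclease-treated particles, assemble all reads de novo and inspect every viral contig. Two complete genomes, each with its own terminase, portal and capsid genes, would settle it.

For a mixture, repurify several well separated plaques, on a different host if possible, and test each lysate with primers specific to each genome, since even a single plaque can carry both. Propagate and resequence any with only one marker. If the markers stay together, report co-occurring phages and attribute host range to the stock.

Also test uninfected host for a prophage with the same primers, or treat it with mitomycin C at about 0.5 µg/mL and digest DNA extracted from the DNase-treated, concentrated supernatant. If that gives the extra bands, change to a host lacking the prophage.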